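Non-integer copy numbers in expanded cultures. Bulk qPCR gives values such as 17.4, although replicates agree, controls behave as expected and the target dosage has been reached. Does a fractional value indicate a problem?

No, a fractional value is expected. Each chromosome carries a whole number of repeats, but bulk qPCR reports the average across cells whose arrays have expanded by different amounts. The estimate is also calculated from a ratio of signals, so even a pure clone rarely gives an integer. A shift of just 0.1 cycle changes the result by about 7%, or roughly one copy at this array size.

With agreeing replicates, sound controls and the target dosage reached, the culture is ready to use. Report the value as a mean copy number with its uncertainty, without rounding it.

If later work needs a defined strain, stop induction, streak for single colonies and measure six to twelve of them, expecting some spread around the mean. Freeze the chosen clone promptly. Long reads spanning the array can supply an exact count if one is required.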